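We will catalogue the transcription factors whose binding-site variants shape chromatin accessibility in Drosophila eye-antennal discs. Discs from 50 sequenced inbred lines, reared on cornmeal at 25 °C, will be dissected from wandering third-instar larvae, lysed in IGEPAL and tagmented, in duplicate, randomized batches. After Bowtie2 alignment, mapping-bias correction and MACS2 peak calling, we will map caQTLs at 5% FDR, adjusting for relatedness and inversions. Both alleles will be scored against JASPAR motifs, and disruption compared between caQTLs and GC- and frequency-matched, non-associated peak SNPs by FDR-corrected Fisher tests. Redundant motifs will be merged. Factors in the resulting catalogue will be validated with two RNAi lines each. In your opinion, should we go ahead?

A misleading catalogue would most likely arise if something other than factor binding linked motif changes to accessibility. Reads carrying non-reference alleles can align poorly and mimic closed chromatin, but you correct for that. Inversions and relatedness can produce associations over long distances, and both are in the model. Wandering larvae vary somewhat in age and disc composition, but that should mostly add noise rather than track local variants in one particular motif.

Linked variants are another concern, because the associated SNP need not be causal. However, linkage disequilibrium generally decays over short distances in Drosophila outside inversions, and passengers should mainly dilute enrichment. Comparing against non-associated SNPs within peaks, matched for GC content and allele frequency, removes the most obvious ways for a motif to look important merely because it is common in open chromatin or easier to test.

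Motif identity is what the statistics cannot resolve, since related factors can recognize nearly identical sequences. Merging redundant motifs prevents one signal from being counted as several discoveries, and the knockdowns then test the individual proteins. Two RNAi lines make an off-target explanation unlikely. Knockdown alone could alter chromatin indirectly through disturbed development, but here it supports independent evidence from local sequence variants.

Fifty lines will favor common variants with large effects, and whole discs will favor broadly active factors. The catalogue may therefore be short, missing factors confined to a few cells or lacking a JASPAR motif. Since the catalogue is the goal, it is worth asking whether any of that loss is avoidable. Variants undetectable in bulk are gone, but a peak open only in photoreceptors can still yield a caQTL. The trouble comes when it is pooled with all the others. A photoreceptor factor explains only a small share of the disc's caQTLs, and its motif also occurs by chance in many peaks where it never binds. Those matches are altered equally often in caQTLs and controls, pulling the odds ratio toward one. You could map a factor's variants successfully and still miss the factor.

I would go ahead, keeping the pooled test for broad factors and adding tests within each cell type's accessible regions. An independent single-cell ATAC atlas of the same tissue and stage can supply those regions. Restrict both the caQTLs and the control SNPs to each set, since restricting only the caQTLs would mistake that cell type's usual motifs for genetic effects. Correct across all motif and set combinations before choosing RNAi targets.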